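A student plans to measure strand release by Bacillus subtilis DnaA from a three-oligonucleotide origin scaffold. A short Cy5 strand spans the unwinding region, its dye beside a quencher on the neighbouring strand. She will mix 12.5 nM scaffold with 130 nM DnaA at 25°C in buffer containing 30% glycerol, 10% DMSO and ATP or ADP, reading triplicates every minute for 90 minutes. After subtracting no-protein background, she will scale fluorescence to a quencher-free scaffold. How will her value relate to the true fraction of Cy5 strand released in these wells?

Let's start with what the reader sees: Cy5 brightness, which depends on distance from the quencher and on the dye's surroundings. If DnaA bound and frayed the duplex but released nothing, would we get the same signal? Fraying could break dye-quencher contact, but energy transfer typically remains efficient out to roughly 4 or 5 nm. A strand still attached with its dye 2 or 3 nm away should stay mostly dark, so we would expect only a small rise.

Next we ask whether released Cy5 is as bright as Cy5 on the quencher-free scaffold. Losing the duplex or contacting protein can change its brightness, plausibly by tens of percent. The viscous buffer already restricts the isomerisation behind protein-induced enhancement, and brightening a strongly quenched dye gives little signal. This could shift our scale, but is unlikely to imitate substantial release. We can size it by reading the free Cy5 strand and the reference scaffold with and without DnaA.

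Finally, glycerol and DMSO weaken duplexes, so some strand may escape unaided. The no-protein wells capture that, and subtracting them leaves the DnaA-dependent increase. If their signal is 5% of the reference, complete release reads about 0.95 unless we also subtract background from the denominator. Only a high or climbing blank would make this important.

We should therefore expect her value to approximate the true fraction released by DnaA, with modest calibration error, provided the reference has the same concentration and buffer. It should rise with ATP and stay much nearer baseline with ADP.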